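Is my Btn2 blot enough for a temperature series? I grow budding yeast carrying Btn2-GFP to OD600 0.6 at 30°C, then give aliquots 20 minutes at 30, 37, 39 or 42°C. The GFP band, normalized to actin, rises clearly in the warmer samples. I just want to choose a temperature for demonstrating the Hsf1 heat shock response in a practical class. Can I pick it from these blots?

Yes. Divide each normalized band by the 30°C value and choose a temperature with strong induction.

One reporter becomes risky when you change stresses. Tagged Btn2 or Hsp26 may show glucose starvation but miss peroxide, and synthetic HSE-lacZ may do the reverse. You would then build both types, test each against each stress and accept either response, since demanding agreement could lose both.

You are only heating log-phase cells, so Btn2-GFP will do. Results do differ between labs, so repeat your chosen condition with the class strain beforehand.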